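The dengue methods I've been reading about are meant to estimate a new hospital's prevalence without confirmed diagnoses. They take blood measurements within cases and non-cases to be distributed identically everywhere. Their estimates can run well above the truth, probably because other differences between hospitals get translated into prevalence.

My other reading was on enzyme crystals. Declare a manganese site to be zinc, which has more electrons, and the software simply lowers the fraction of sites occupied until the density matches. Neither procedure can reject its premise, so each distorts the number it is allowed to change.

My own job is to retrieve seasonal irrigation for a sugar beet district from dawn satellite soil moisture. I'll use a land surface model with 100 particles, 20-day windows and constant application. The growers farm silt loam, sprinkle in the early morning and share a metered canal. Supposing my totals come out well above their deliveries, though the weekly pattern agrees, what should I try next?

More particles would only search harder under the same premise. Constant application is my zinc, and irrigation is my occupancy or prevalence. Zinc supplies too much density, so occupancy falls, whereas steady watering can supply too little moisture, so irrigation would rise. I might then go looking for unrecorded wells.

Pulses can leave modeled soil systematically wetter for the same water. Because 0.01 cm³/cm³ can be worth a fifth or more of the total, ignoring morning delivery can add about half without spoiling correlation. Labs disagree on this, so I need to see it in my own model.

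I'd run equal totals under both schedules, and divide the mean dawn moisture gap by the moisture response per millimeter of irrigation. If timing is responsible, that should roughly reproduce my excess. Then I'd get the growers' hours and days and rerun with those. Failing that, I'd retrieve under several plausible timetables and report the spread.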